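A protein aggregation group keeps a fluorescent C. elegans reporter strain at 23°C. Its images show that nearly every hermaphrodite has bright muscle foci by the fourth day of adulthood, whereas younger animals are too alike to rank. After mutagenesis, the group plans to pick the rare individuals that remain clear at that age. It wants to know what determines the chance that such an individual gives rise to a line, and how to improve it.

Suppose a selected animal is homozygous for a recessive mutation. If it leaves k offspring, each independently surviving to breed with probability s, the mutation is recovered with probability 1 − (1 − s)^k. However accurate the imaging, recovery is impossible when k is zero.

A hermaphrodite makes a fixed supply of sperm and has spent most of it by Day 4, so selfing puts k near zero. Mating supplies sperm, but aged mothers still produce small broods. Brief FUdR exposure at the onset of adulthood can enlarge those broods, so relying on males alone can sacrifice recoverable offspring.

Since that window precedes scoring, every animal must be treated. Supply 25 µM FUdR at 48 hours after egg preparation and remove it at 72 hours by washing onto seeded, drug-free NGM. Pick without azide at 144 hours and cross to unmutagenized Day 1 reporter males. About a quarter of the resulting F2 will be homozygous again.

The drug's benefit rests on sparse evidence and has no established mechanism. Compare mated broods and foci in treated and untreated reporter worms before committing.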